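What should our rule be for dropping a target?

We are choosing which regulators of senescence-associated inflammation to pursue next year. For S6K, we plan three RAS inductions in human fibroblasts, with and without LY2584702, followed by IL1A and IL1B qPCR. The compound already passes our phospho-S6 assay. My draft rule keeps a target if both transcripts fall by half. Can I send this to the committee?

That rule would probably discard S6K even though it helps control these genes. LY2584702 can shut down S6 phosphorylation with only a slight cytokine decrease. Meanwhile, silencing either S6K lowers cytokines and hardly moves phospho-S6. Passing your assay therefore doesn't make the compound a stand-in for losing the target.

Make two decisions. Judge the target using S6K1/2 knockdown, with Torin1 as another positive control. Judge the compound against a modest expectation, say 20%, which is a planning guess equal to 0.32 cycles.

Use your three split inductions to get a rough standard deviation s of the paired ΔCt differences. Detecting that decrease takes around 9.5(s/0.32)² + 3 pairs at 80% power and two-sided α = 0.025 per gene. Even s = 0.3 means twelve.

If only a halving interests the committee, drop the compound when the confidence interval excludes a one-cycle decrease in expression and the controls work. Keep the target open. The evidence concerns one inhibitor in one model, so pilot other inhibitors or degraders separately.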